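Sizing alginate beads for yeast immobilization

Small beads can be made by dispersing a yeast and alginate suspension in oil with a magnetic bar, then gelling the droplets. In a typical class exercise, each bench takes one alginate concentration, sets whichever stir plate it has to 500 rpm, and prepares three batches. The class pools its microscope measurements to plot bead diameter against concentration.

Such a plot mixes concentration with equipment. Prepare every concentration on one plate, or all concentrations on each plate, using matching vessels and bars. Then compare only within a plate. Identically set models can deliver different agitation, moving mean diameter by something like a third. Agreement among a bench's repeats cannot reveal this shared offset, and estimating the speed error it would require cannot exclude it. That rough figure rests on little evidence and may differ for alginate, so measure the offset by making one recipe on each plate.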